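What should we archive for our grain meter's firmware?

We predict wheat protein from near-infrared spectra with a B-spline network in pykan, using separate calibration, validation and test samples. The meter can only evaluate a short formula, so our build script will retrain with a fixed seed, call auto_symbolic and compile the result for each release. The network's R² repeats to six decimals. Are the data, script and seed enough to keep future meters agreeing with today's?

Archiving the seed is usual, but it does not pin down the formula. Symbolic conversion apparently amplifies floating-point differences, so identical builds can yield nearly identical equations or useless ones.

Run about ten seeds, repeating at least three, including the worst and your intended one, about six times each. Save every equation immediately. On validation samples, compare equation predictions e with network predictions n: fidelity = 1 − Σ(e − n)²/Σ(n − mean(n))². Reject values below roughly 0.5, a provisional cutoff, and check accuracy too. Choose before testing, then compile that saved equation into every release.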